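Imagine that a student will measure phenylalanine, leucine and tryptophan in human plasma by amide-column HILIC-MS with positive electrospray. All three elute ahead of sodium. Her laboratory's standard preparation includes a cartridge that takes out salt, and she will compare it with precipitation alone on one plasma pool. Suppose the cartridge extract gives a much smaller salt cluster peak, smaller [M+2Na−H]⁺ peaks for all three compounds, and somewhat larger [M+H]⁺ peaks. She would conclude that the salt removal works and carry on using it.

Question 1. When is it a mistake to expect smaller sodium adducts after desalting, and is this such a case?

It is a mistake for most amino acids that elute after sodium when human plasma is run on an amide column. Cation-exchange cleanup increases their [M+2Na−H]⁺ areas even though the sodium cluster peak falls more than tenfold, probably because the relief from ion suppression outweighs the loss of sodium. The student's compounds all elute before sodium. The adducts of phenylalanine, leucine and tryptophan fall after cleanup, just as intuition suggests, so her ordinary reading applies.

Question 2. How should she carry out the comparison?

She should mix 100 µL of plasma with 300 µL of cold acetonitrile and centrifuge it. She then conditions a 30 mg Oasis MCX cartridge with methanol and water, applies the supernatant and collects what runs through. Next she elutes with 500 µL of methanol, followed by 500 µL of 1:1 methanol:water, with 0.0125% ammonium hydroxide in both. She combines the three fractions, dries them and takes up the residue in 100 µL of 90% acetonitrile.

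For the reference, she precipitates another aliquot, omits the cartridge, and dries and reconstitutes it in the same volume. She also takes a blank through the whole extraction, since the cartridge contributes plasticizers that elute early. In both plasma extracts, she integrates the sodium formate band at m/z 226.95 and records each compound's absolute [M+H]⁺ and [M+2Na−H]⁺ areas separately.

Question 3. What should she conclude from the supposed readings?

The smaller cluster shows that sodium has been removed, and the smaller adducts are what these early compounds should give. The larger protonated peaks show that her targets benefit. Nothing here needs a special explanation. She should accept that the desalting works, keep the standard preparation, and quantify the three amino acids from their calibrated [M+H]⁺ responses.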